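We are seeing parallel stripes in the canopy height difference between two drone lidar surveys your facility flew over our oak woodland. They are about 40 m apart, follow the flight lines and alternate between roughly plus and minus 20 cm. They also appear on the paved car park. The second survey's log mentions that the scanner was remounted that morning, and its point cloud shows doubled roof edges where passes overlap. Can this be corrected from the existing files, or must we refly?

This can very probably be corrected from the existing files. The likeliest cause is a boresight error: remounting slightly changed the angle between the scanner and the inertial unit, and the old calibration was then applied. A roll error tilts each swath, giving stripes that alternate with flight direction and doubled roof edges. About half a degree would produce 20 cm at 20 m from the flight line. The car park rules out real canopy change.

To confirm it, colour the second survey by flight line and cut a cross-section through the car park. Oppositely tilted passes indicate roll, while roofs displaced along the flight direction suggest pitch or a timing offset. Passes that are level but vertically separated point instead to the trajectory or the lever arm, which the remount may also have changed. Run the same check on the first survey.

Ask us to reprocess the second flight from the raw scanner data and the GNSS and inertial records. That means checking the lever arm, solving for roll, pitch and heading on overlapping roofs and pavement, and regenerating the cloud. A strip adjustment in software such as TerraMatch or BayesMap StripAlign can then remove what remains. If the raw data are missing, this usually still works on LAS files with GPS times and the trajectory. Please don't just smooth the raster, since the crowns are displaced horizontally too.

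Afterwards, align both surveys on hard surfaces, reclassify the ground and rebuild the canopy models with identical settings. You should see single roof edges and car park differences within about 3 to 5 cm, with no stripes. Check a woodland track too, as it tests the fit away from the buildings.

If the overlaps don't constrain the angles, a short calibration flight over buildings will do, provided the scanner has not been moved again, so ask for the mount to be left alone. A full reflight is only needed if the trajectory proves unrecoverable.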